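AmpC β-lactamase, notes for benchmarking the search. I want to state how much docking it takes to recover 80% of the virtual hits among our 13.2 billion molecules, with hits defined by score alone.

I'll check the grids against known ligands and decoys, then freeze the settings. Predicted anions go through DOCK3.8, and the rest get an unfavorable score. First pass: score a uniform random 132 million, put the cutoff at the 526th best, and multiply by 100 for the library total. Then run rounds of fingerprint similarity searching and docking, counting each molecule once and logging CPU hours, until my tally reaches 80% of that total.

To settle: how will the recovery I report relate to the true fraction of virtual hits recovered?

Let's write down the two numbers being compared. Our estimated total is 526 × 100, or 52,600, so we stop at 42,080 distinct hits. That tally is an exact count, and true recovery is 42,080 divided by however many library molecules really pass the cutoff.

Could a 1% sample misrepresent so extreme a tail? Every molecule has the same chance of selection, so precision depends on the 526 tail observations, whatever the shape of the distribution or the clustering of analogues. The relative standard error is about one over the square root of 526, or 4.4%. The cutoff may differ slightly from the one another sample would give, but we use that same cutoff for both tally and total. For true recovery to be only 70%, we would need about 60,000 hits, roughly three standard errors above our estimate.

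Next we ask whether the sample and the search score molecules differently. The settings are frozen, and non-anions receive the same unfavorable score in both. Because the sample is drawn from the whole library, the factor of 100 still holds. Docking's errors about real binding don't enter, since score alone defines a hit.

The search does differ in favouring neighbours of known hits, so it may miss isolated chemotypes. But our denominator comes from random sampling, which represents those chemotypes fairly. If they are hard to reach, we spend more CPU hours or plateau short of the target, without inflating the tally. The original 526 are legitimate recoveries, provided we also count the cost of finding them.

So the reported recovery should be an essentially unbiased estimate of the true fraction. A reported 80% means about 80% with a standard error of 3.5 percentage points, or roughly 73% to 87% at 95% confidence, for hits defined by this cutoff and anion-only scoring.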